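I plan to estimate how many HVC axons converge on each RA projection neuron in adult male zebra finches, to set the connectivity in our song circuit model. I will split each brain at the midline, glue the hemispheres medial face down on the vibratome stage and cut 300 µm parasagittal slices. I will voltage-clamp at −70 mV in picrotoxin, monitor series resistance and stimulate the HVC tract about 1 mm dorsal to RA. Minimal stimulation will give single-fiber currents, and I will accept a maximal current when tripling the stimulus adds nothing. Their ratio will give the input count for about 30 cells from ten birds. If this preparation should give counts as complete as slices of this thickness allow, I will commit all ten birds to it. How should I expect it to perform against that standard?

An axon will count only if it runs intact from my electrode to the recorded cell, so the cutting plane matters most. Do I know that the tract runs parallel to the midline over that last millimetre? The positions of HVC and RA fix only its ends, and the bundles could curve between them. A mismatch of 20 degrees would carry an axon about 360 µm sideways over that distance, which is more than the whole slice thickness. The survivors would still give normal single-fiber currents and a clean plateau, because tripling the stimulus cannot recruit a disconnected axon. I therefore risk a consistent undercount that a different plane could reduce.

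I will not commit all ten birds yet. I will section one hemisphere coronally to see which way the bundles lean above RA. In the next two birds, I will cut one hemisphere flat and the other on a wedge following that lean, then compare them at similar series resistance. Larger maximal currents with similar single-fiber currents would mean more surviving inputs. I will use the better plane for the remaining birds and enter the count in the model as a lower bound.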